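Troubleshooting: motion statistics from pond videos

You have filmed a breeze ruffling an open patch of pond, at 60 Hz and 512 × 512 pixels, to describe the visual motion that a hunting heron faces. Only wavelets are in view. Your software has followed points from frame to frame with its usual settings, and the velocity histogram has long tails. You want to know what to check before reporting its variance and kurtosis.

Enlarge the Kanade-Lucas-Tomasi tracking window to about 129 × 129 pixels and rerun with one pyramid level. Wavelets resemble each other and deform, so even the default 31-pixel window can jump to the wrong one, inflating variance and kurtosis. Shrinking it invites more mismatches. A wide window pools many wavelets, while one level keeps the search close.

Also relax the forward-backward threshold to about 8 pixels, since a strict limit can discard most water tracks.

These values rest on limited qualitative tuning, so overlay the new tracks on the video and look for remaining jumps.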